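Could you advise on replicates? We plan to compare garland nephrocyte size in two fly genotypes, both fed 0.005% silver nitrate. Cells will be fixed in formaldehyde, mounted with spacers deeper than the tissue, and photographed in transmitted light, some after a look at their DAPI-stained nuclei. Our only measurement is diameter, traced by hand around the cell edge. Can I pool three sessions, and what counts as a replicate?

Flattening under the coverslip is the usual concern with diameters, but your spacers prevent it.

What caught my eye is that some specimens get extra illumination before being photographed. When light changes the colour of a deposit, unequal viewing can pass for unequal content. Yellowish silver inclusions turn permanently brown under UV, so an uptake comparison would need the same deliberate exposure for every cluster, about 10 seconds through the DAPI cube with a mercury lamp.

Your granules may well brown unevenly. However, that could only mislead you through a measurement that depends on them, and the edge of a fixed cell stays where it is whatever their colour.

Photograph as planned. Include both genotypes in each session, trace the cells blind, and average within each larva. Treat larvae as replicates, draw them from several independent vials, and pool the sessions, allowing for vial and session in the analysis.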